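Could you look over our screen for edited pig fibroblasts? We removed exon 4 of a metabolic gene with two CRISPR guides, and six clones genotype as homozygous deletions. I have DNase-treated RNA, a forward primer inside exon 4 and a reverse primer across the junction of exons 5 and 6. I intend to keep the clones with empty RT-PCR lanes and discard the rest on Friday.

Search pig genome assemblies with the spliced mRNA before discarding anything. Intronless matches are retrocopies, which can retain both primer sites and survive your edit. If one is transcribed, a true knockout can give a normal-sized band despite DNase, junction primers and clean no-RT controls.

If a copy matches, digest the products with an enzyme that cuts only the parental amplicon, including wild-type and pure parental products as controls. Keep lines that lose the fragments, and confirm the remaining band's source by sequencing several cloned products. Expect empty lanes only when no transcribed copy matches.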